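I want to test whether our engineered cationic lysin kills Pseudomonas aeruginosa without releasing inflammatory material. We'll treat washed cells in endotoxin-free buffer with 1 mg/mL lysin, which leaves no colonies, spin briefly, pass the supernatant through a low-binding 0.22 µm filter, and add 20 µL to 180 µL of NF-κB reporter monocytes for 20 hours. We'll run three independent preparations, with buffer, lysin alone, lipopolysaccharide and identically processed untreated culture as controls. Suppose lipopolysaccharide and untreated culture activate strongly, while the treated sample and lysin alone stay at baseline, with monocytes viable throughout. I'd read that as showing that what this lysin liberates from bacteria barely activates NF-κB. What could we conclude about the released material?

The assay detects material that is released, survives spinning and filtration, and remains available to receptors. The positive controls show that the reporter responds, viability excludes monocyte death, and lysin alone shows that the protein is not itself stimulatory. None tests whether lysin hides a stimulus.

That possibility depends on the amounts. For a protein of roughly 30 kDa, 1 mg/mL is about 30 µM. Assuming 10^8 to 10^9 bacteria per mL, each with about two million lipopolysaccharide molecules, total lipopolysaccharide is around 0.3 to 3 µM. The lysin would thus be in tenfold to hundredfold excess even after complete release. Lipopolysaccharide is anionic, and a cationic lysin is expected to bind it when crossing the outer membrane.

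Binding could remove the signal in two ways. Aggregates of lysin with lipopolysaccharide and other debris could be pelleted or retained by the filter, since a low-binding membrane still excludes by size. Soluble complexes could pass through but remain unavailable to receptors. The tenfold dilution does not resolve this, because it preserves the ratio and leaves up to 3 µM lysin in the well.

The untreated culture adds a clue. It activates strongly without any lysis, so treatment has abolished even the signal from ordinary shedding. Rapid killing might stop that shedding, but sequestration explains the result at least as well.

The supported conclusion is only that the filtered, lysin-containing supernatant barely activates NF-κB. The released material could still be strongly inflammatory. The next step is to add a submaximal dose of Pseudomonas lipopolysaccharide to the treated suspension before spinning and filtering, and compare its activity with the same dose processed in buffer. Loss of that activity would show that the baseline reading cannot be taken as evidence of non-inflammatory killing.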